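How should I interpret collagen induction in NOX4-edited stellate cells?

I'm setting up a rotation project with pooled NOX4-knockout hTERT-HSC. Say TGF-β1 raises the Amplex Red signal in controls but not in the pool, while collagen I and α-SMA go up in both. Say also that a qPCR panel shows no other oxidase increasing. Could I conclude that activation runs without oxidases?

No, because an enzyme doesn't have to increase to matter. NOX1 sustains activation in these cells at unchanged expression, and silencing it on top of NOX4 loss removes essentially all induction. Other labs' results are mixed, though, so verify it in your pool.

Your best bet is to put NOX1 siRNA and a scrambled control into both genotypes and blot to prove the knockdown. Add vehicle or 2 ng/mL TGF-β1, then measure peroxide a day later and markers at two days.

Also, "no rise" doesn't mean "low". These pools can start with more peroxide than controls, which vanishes from view when each is normalised to itself. Work out H₂O₂ / (mg protein × hours) and put the genotypes side by side.

Call it redundancy if losing both enzymes impairs induction while losing either one doesn't, and back that up with knockdowns in unedited cells and another line. Stubbornly high peroxide hints at a different source. Don't claim independence unless you have brought peroxide down and the cells still respond.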